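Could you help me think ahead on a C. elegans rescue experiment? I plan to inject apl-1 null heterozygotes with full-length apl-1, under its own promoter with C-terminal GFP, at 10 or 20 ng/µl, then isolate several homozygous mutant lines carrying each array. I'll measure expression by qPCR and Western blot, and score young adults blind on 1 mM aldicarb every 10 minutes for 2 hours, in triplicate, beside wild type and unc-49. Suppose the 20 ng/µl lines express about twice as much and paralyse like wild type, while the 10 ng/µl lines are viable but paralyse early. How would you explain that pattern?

The two phenotypes need not require the same amount of APL-1, but a couple of other explanations deserve a look first. The GFP sits on the cytoplasmic tail, which binds trafficking adaptors, so it could impair synaptic function while sparing the extracellular region needed for survival. However, the identical fusion restores normal aldicarb sensitivity in your 20 ng/µl lines. The tag might raise the amount of protein required, but it cannot by itself explain the difference between the groups.

Arrays are also mosaic, so the 10 ng/µl animals might lack the transgene in more of the relevant neurons, which whole-worm qPCR and blots would not resolve. That would require consistently poorer retention across several independent lines. If total injected DNA is matched, lower expression per cell is more likely, and you can check by comparing neuronal GFP patterns.

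I would read this as dose-dependent rescue, with a lower threshold for viability than for normal aldicarb sensitivity. The 10 ng/µl lines make enough APL-1 to molt and survive but behave as partial loss-of-function animals, while twice as much is enough to correct both defects. Overexpression toxicity fits poorly because the higher-expressing lines are the normal ones. Early paralysis, in the same direction as unc-49, is consistent with greater net excitation at the neuromuscular junction, although aldicarb alone cannot separate increased acetylcholine release from weaker inhibition, greater muscle responsiveness or faster drug uptake.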